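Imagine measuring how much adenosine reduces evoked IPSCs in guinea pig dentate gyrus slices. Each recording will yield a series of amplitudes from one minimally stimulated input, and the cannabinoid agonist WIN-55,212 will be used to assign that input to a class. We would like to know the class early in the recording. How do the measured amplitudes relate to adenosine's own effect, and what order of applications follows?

Let B be baseline amplitude, w the fractional suppression remaining from WIN, and d adenosine's fractional inhibition. If the effects multiply, amplitude is A = B(1 − w)(1 − d), so 1 − A/B gives d when w is zero. Applying WIN last ensures this but postpones classification.

In warm, fast-perfused juvenile rat CA1, about 5 minutes of washing reverses a 2-minute, 1 µM pulse. For guinea pig, verify that WIN alone, and not vehicle, causes a dip, that 5–10 minutes of washing restores B, and that a CB1 antagonist then adds no more than in unexposed slices. Failing that, keep WIN last. Otherwise pulse, wash without antagonist, confirm B, and apply adenosine.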